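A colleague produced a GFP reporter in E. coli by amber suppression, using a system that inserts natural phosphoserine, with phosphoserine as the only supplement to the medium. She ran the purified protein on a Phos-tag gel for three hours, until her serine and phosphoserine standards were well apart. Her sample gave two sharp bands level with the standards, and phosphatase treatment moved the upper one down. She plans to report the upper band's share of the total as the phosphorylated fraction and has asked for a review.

Two bands arise because Phos-tag in the gel binds phosphate groups and holds phosphorylated molecules back, while unmodified ones move ahead. For a single phosphoserine, it can take a fairly long run to open the gap.

Such a run becomes a concern when the protein carries the CH2 phosphonate analog. That form can travel far behind both standards and grow diffuse with time, so it calls for an early stop with serine and phosphoserine still together. Her cells, however, insert natural phosphoserine and were given no analog. Separating phosphoserine from serine is exactly what she needs, and stopping early could merge the bands she wants to measure.

Her analysis should go ahead as planned. She should keep the three-hour run, subtract local background from an unsaturated image, and calculate upper / (upper + lower). The matching standard and the response to phosphatase both support her assignment of the upper band. The result can be reported as the fraction of the purified reporter that is phosphorylated.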